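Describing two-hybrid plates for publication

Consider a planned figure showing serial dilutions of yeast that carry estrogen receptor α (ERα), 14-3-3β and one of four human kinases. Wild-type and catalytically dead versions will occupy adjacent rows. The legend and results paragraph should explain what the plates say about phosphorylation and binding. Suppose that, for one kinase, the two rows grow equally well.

Most authors first write "the interaction is independent of phosphorylation." The plates cannot support this. PAK5 gives growth with this pair even when dead, although it needs activity to enhance ERα phosphorylation and pull-down when overexpressed in HEK293 cells.

A workable basis for saying more is to compare mammalian cells given active, equally expressed dead, or no added kinase. Stain immunoprecipitated ERα for phosphoprotein relative to total protein, and separately measure ERα recovery on recombinant 14-3-3β beads. Until then, retain the candidate and write: "Reporter growth did not require normal kinase activity; the role of activity in human cells remains undetermined."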